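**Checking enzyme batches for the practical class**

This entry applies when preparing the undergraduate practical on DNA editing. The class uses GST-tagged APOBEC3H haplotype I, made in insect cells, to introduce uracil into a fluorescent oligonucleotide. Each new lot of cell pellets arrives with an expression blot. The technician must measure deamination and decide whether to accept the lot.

1. Capture the fusion on glutathione resin and wash without eluting, because elution can abolish its detectable activity.
2. Add substrate to the beads immediately, because refrigerated resin also loses activity.
3. Mix for two hours at 37°C so that the beads stay suspended.
4. Treat the supernatant with uracil DNA glycosylase, then alkali, to reveal deamination on a denaturing gel.
5. Never reject a lot over an inactive eluate, which may be a false negative. The effect is sparsely documented, so check by comparing bound and eluted protein from that lot in equal amounts.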